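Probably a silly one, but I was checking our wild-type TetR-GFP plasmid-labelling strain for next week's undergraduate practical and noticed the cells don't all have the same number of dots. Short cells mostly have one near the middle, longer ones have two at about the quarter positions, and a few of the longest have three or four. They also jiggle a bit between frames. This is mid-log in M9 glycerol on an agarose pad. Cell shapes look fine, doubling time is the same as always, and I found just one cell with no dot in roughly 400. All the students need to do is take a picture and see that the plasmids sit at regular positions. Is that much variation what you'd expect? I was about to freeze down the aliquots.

Yes, that's just what a healthy, actively partitioned low-copy plasmid looks like, so go ahead and freeze your aliquots.

Your culture contains cells of all ages. Young, short cells tend to have one focus near the middle. As they grow, the plasmid replicates and the copies move to about the quarter positions, which become the middles of the daughters. The longest cells have had time for further replication, hence three or four. The jiggling is normal plasmid motion, and one blank cell in 400 is unremarkable.

For the practical, keep the same medium and growth stage, and tell the students to expect more dots in longer cells. It's also worth mentioning that one dot can contain several plasmids too close together to resolve.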